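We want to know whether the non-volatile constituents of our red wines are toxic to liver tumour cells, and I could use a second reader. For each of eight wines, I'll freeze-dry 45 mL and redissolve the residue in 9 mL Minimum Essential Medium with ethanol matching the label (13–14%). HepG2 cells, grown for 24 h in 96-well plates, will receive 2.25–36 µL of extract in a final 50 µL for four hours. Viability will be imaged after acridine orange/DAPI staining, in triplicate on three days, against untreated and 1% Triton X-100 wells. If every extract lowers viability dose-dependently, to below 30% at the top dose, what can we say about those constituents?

The ethanol added to mimic wine is also dosed onto the cells. Putting 2.25–36 µL into 50 µL gives about 0.6–10% ethanol, rising in step with the extract. The lowest level should be tolerated, but the highest, roughly 1.7 M for four hours, damages membranes and could plausibly take viability below 30% alone. Untreated and Triton wells cannot reveal this.

Freeze-drying also retains the wine's acids, glycerol and salts, which reach 3.6 times their original concentration at the top dose. That means roughly 20 g/L of organic acids, far beyond the medium's buffering capacity. Unless neutralised, those wells will probably sit near pH 4 and be strongly hypertonic, which could kill almost any cultured cell.

The result would therefore show that these preparations kill HepG2 cells, but would not establish toxicity specific to the non-volatile constituents. Agreement among all eight wines is expected from their shared ethanol and acidity. The residues should be redissolved without ethanol, or with a constant final level below about 0.5%, adjusted to pH 7.4 and compared with osmolality-matched medium. An ethanol-only series at the original doses would show how much killing the solvent explains.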